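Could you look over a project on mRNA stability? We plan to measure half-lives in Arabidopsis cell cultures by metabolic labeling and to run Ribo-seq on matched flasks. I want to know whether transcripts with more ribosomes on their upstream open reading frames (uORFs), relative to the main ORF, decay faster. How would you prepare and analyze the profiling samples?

Your predictor may depend on the gel slice. Arabidopsis produces 21–25 nt footprints that can accumulate near start codons, so the typical 27–36 nt slice probably shrinks uORF-to-main-ORF ratios, although the change could be minimal. Labs disagree on their abundance, which is generally modest, so test your cultures.

Purify about 20–38 nt from three replicates. Calculate ratios from raw in-frame counts for all footprints, repeat for 27–36 nt only, and relate each set to half-life. If the conclusions consistently diverge, report short, long and combined analyses. Otherwise, report one relationship and specify its window.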